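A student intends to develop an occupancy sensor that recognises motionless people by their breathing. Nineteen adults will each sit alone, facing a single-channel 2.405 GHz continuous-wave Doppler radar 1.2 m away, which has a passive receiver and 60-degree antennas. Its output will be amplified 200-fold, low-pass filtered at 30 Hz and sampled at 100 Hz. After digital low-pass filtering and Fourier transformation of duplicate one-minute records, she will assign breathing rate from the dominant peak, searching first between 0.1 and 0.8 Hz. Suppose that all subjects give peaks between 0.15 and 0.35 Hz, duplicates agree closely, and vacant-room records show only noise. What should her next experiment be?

She should run a blinded trial of occupied versus vacant rooms under realistic conditions. She should fix a detection threshold from her present data, then vary distance, orientation and posture, including people side-on or facing away. Vacant trials should include fans and moving curtains, and she should report missed occupants and false alarms.

She can move on because the present result is convincing. Peaks at 0.15–0.35 Hz correspond to 9–21 breaths per minute, as expected for resting adults, and they repeat and disappear when the room is empty. The beam does cover more than the chest, being roughly 1.4 m wide at the subject, but could those other reflections supply the peak? Stationary walls and furniture contribute only a constant offset, the shoulders and abdomen move at the breathing rate, and the heartbeat is much weaker and generally above the search band. Even an occasional peak at twice the true rate would still identify an occupant. What she does not yet know is how reliably detection works when people are less conveniently placed.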